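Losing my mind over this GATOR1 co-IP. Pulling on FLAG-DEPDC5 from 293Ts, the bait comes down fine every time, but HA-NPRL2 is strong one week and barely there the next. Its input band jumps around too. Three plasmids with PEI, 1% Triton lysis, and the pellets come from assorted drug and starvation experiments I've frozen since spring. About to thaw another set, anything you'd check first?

Check each pellet's treatment and transfection date before thawing. Since NPRL2 varies in the input, the trouble probably starts before the IP.

- Transfection variation is the usual cause. NPRL2 depends on NPRL3 for stability, so assuming that's your third plasmid, blot for it and see whether they track together.
- Treatments could explain it too. Overexpressed, tagged NPRL2 turns over quickly, though perhaps less so within GATOR1. Even half an hour of cycloheximide can deplete it while NPRL3 stays steady, and MG132 raises it, so sort your old blots by treatment.
- Extraction may vary. Thaw directly into cold buffer with protease inhibitors, and check the insoluble fraction for HA, especially after MG132, which can shift NPRL2 into the nucleus.

Run inputs first, and only IP untreated pellets with comparable expression. If none qualify, transfect fresh cells from one DNA master mix and harvest at 36 to 48 hours. Also quantify recovered NPRL2 against its input and the bait, since binding may have been steady all along.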